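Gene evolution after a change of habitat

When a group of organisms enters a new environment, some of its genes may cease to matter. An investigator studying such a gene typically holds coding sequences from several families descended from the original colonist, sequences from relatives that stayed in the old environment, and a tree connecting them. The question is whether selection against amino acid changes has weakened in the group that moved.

The question should be asked of each major subclade as well as of the whole. RELAX estimates an exponent, K, that converts reference dN/dS values into test values. An exponent below 1 means relaxation, and one above 1 means intensification. Because all test branches share it, an influential family can produce a highly significant result whose direction is wrong for its neighbours.

Before fitting anything, map verified inactivating mutations and divide the clade by family or by its deepest well-supported splits. Divide it even when all copies are intact, since relaxation can precede loss. Fit the entire clade, and then fit each subclade with its internal branches. Always specify the same outside reference and leave the remaining subclades unlabelled. Adjust the p-values for multiple testing.

Retain the pooled estimate as a summary only when the subclade estimates point the same way. When they conflict, present them individually and repeat the pooled fit without the apparent driver. The frequency of such reversals has not been established. Avoid groups of only a few short branches, which have little power, and regard nonsignificance as inconclusive.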